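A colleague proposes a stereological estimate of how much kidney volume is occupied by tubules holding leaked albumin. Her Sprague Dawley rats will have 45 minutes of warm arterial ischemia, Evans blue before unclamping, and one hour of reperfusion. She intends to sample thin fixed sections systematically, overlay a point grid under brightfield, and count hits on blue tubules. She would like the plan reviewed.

Change what counts as a hit to a tubule with luminal or diffuse cytoplasmic albumin immunostaining. Leaked Evans blue does not show in such sections, even from dark blue kidneys, so flawless sampling would still yield almost no affected volume. Antibody staining is a usable default, though not proven superior on matched sections.

Quench endogenous peroxidase, check injured tissue with no-primary and chromogen-only controls, and exclude vessels and small absorption droplets. Divide positive points by all points on kidney. Keep the sampling scheme, and apply it to immunostained slides.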